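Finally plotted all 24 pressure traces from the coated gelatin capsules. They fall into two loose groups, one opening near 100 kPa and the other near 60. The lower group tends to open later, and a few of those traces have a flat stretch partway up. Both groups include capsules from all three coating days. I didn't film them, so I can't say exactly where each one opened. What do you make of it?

My best bet is a difference in how fast they pressurise. The 100 kPa group probably bursts while the wall is still strong, whereas the 60 kPa group pressurises slowly, giving water time to soften the gelatin or seam. Having all three coating days in both groups argues against one bad coating batch.

I'd consider these causes, in order:

1. A small leak at the seam, a pinhole or the sensor connection would explain the delay, with flat stretches where escape matches gas production. Band the seam before coating, add a dip from the opposite end and leak test the connection.
2. Uneven wetting or a drier fill could slow gas production while the shell keeps soaking. Standardise the powder's sieve fraction, mass and packing, and the size of any water inlet. If you use citric acid and bicarbonate, the powder's own water helps drive the reaction, so check whether the low group had dried or anhydrous acid, or was filled in drier air. Keep the acid form and filling humidity constant.
3. The wall may swell or the cap slide, making room for gas at nearly constant pressure before giving way. Lock and glue the cap, and check for thin coating at the shoulders.

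First overlay the traces you have. A shallower initial rise in the low group suggests leakage, slow wetting or a drier fill, while a matching rise that then departs suggests something giving way. Plot opening pressure against time as well. One continuous downward trend would favour gradual softening over two distinct failures, and with only 24 traces the apparent split could be chance. Check the groups against run order and sensor channel, and inspect any spent shells.

Then film about ten unchanged capsules submerged, with a mirror behind them, a little dye in the fill and the pressure readout in view. Bubbles during a flat stretch locate a leak, bulging or lengthening shows deformation, and seeing neither points to stalled gas production.

If that is inconclusive, soak coated empty shells for short and long periods, then pressurise them with a syringe. If the longer soak brings failure down towards 60 kPa, you need a better water barrier or a faster fill.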